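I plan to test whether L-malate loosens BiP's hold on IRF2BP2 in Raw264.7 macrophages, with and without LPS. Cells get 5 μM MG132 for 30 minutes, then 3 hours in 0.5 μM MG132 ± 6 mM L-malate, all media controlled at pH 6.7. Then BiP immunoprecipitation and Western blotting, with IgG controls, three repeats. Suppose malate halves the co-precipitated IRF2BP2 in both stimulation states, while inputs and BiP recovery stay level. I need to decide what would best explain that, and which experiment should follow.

Co-immunoprecipitation reports how much partner stays attached to the bait through lysis and washing. MG132 limits proteasomal loss of IRF2BP2, so with level inputs, level BiP recovery and clean IgG lanes, a halved signal means less IRF2BP2 is associated with each BiP.

Could malate do this simply by carrying protons into the cells? Its pKa values are about 3.4 and 5.1, so at pH 6.7 roughly 97% is dianion and only about one part in 100,000 is the uncharged, diffusible acid. That is under 0.1 μM of a very polar molecule. Transporters may bring in some protons with malate, but gradual uptake over three hours meets tens of millimolar of buffering per pH unit, plus active proton export. Both arms also share the acidic medium, so extra acidification is an unlikely explanation.

The best reading is that malate weakens the BiP–IRF2BP2 association, independently of LPS. The simplest mechanism is that it binds one partner and changes its affinity for the other, although a cellular pull-down cannot distinguish direct from indirect action.

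The next experiment is a pull-down with purified BiP and IRF2BP2, titrating L-malate from about 0.1 to 10 mM at fixed pH, ionic strength and nucleotide conditions, with D-malate for comparison. Dose-dependent loss of binding would show direct action, and binding measurements on each protein would then identify the target. No effect would point towards a cellular intermediary.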